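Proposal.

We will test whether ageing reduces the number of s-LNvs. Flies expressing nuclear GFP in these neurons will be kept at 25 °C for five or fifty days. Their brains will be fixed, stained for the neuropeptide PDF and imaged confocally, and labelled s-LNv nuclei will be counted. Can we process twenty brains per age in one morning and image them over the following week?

Review. This schedule relies on preserved tissue representing living tissue. That can fail when the objects counted are slender membrane extensions, probably because they are poorly stabilised. In these very neurons, fixation removes bouton filopodia while sparing overall shape, which is why protrusions must be counted in fresh, unfixed brains.

Your count, however, contains no such structure. Nuclei are compact bodies several micrometres across and are routinely preserved by fixation, so the tally will not be lowered in that way. Go ahead with the batch schedule. Stain both ages together, store the slides cold and dark, and count blind, treating each brain as one replicate.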